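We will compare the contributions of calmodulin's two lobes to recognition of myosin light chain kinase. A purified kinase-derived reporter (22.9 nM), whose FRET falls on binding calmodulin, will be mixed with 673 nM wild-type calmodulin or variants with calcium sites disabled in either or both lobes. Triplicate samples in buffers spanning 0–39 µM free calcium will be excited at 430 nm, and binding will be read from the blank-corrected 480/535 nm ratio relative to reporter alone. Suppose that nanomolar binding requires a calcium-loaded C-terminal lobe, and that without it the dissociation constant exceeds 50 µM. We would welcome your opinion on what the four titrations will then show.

Your concentrations separate the two affinity ranges well. Calmodulin is in about 29-fold excess over the reporter, so depletion is negligible and occupancy is approximately 673 nM divided by the sum of 673 nM and the dissociation constant. An illustrative constant of 10 nM gives about 99% binding, and 100 nM gives 87%, whereas anything above 50 µM gives at most about 1.3%.

One concern is that the C-lobe mutant could attach through its working N-lobe without changing FRET, so that real binding would be scored as none. A ratio does report the reporter's conformation rather than occupancy itself. To mislead you here, however, a substantial fraction of reporter would have to be bound, which requires a dissociation constant of a few micromolar or less. Your premise excludes that, so there is almost no complex to hide. The flat curve would simply say nothing about weak binding at much higher calmodulin concentrations.

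I also considered whether the N-lobe mutant might fail to load its C-lobe within your calcium range. That lobe normally binds calcium at low micromolar concentrations, and target binding tightens this further. Disabling the N-lobe would have to weaken the response by roughly an order of magnitude or more to prevent a substantial signal at 39 µM, which is unlikely.

You should see two rising curves and two essentially flat ones. Wild-type calmodulin will start near the reporter-alone value, then raise the 480/535 ratio sigmoidally as FRET falls, reaching a plateau probably by low micromolar free calcium. The N-lobe mutant will also rise, although its midpoint may lie at somewhat higher calcium and its plateau need not match exactly. The C-lobe mutant and the mutant disabled in both lobes will stay at about the reporter-alone ratio throughout, correctly showing that high-affinity recognition needs the calcium-loaded C-lobe.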